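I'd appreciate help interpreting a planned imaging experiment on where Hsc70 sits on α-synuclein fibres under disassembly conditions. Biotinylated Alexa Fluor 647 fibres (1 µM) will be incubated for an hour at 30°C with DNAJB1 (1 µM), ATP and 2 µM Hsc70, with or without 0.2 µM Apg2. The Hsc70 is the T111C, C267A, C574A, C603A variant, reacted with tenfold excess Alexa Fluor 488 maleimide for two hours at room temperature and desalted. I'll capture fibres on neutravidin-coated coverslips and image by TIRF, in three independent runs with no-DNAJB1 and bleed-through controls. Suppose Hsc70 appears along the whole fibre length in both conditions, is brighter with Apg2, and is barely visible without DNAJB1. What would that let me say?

The first thing I'd consider is whether the labelled protein still behaves as Hsc70. Your variant directs the dye to an engineered site in the nucleotide-binding domain, away from the substrate cleft, and the remaining native cysteine, C17, is relatively buried. Labelling could still reduce activity, but to overturn your reading it would have to make the binding nonfunctional, for example through sticky or misfolded protein. Your supposed result argues against that. Such protein would bind without DNAJB1, whereas yours needs its J-domain partner and responds to its nucleotide exchange factor. A modest loss of disassembly rate would leave that interpretation intact. Comparing labelled and wild-type Hsc70 in a thioflavin T assay would be needed only if you want to claim equal activity.

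The other question is whether brighter means more Hsc70 per length of fibre. Bundles would look brighter, and Apg2 will promote disassembly during the hour, so you are imaging the survivors. Bundling raises both channels, however, so comparing the 488 to 647 ratio on isolated fibres largely deals with it. Dye quenching or energy transfer could affect the size of the difference, but would generally dim densely packed Hsc70 and understate the increase.

You could therefore say that DNAJB1 recruits Hsc70 along the length of the fibres, with binding not confined to the ends, and that Apg2 at this substoichiometric ratio increases the loading on the fibres that remain. This fits with Apg2 promoting productive cycling and recruitment. With a resolution of roughly 250 nm, you couldn't distinguish continuous coverage from closely spaced clusters, or say which bound molecules do the disassembling, but the distribution and its dependence on the co-chaperones would be sound conclusions.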